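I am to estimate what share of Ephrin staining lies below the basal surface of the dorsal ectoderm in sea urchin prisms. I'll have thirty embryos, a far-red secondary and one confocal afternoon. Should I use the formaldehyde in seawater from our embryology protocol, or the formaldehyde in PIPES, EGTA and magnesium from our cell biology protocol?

I'd be treating a preserved distribution as the living one. But processing doesn't spare all structures equally, and whatever remains gets counted as the whole. I remember that resin embedding can inexplicably erase collagen's X-ray peaks from muscle while the filament peaks persist.

Here the cell bodies persist and the cytonemes go. Those thin basal projections carry most Ephrin signal, and routine formaldehyde loses them, as does methanol. I'd get handsome ectoderm and far too small a share beneath it.

So I'll take the second fixative, PEM, which keeps them, probably by removing calcium and steadying the cytoskeleton. I'll drain the seawater, add at least 20 volumes, fix for 20 minutes, and check spare embryos with phalloidin for long projections before using any antibody.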